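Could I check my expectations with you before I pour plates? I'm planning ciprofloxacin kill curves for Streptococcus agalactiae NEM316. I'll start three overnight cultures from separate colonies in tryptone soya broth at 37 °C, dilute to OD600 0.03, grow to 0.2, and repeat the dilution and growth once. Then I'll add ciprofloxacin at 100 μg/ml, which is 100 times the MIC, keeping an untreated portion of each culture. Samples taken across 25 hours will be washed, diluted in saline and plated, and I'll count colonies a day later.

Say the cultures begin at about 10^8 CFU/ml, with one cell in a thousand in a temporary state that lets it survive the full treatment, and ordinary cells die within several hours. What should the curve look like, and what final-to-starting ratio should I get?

I'd expect a biphasic curve on a log scale, with a steep fall over the first several hours and then a plateau near 10^5 CFU/ml, while the untreated cultures grow to stationary phase. Could heritably tolerant mutants be padding that plateau? They would need to approach one cell in a thousand, and spontaneous mutants in cultures freshly grown from single colonies should be orders of magnitude rarer. Enriching them generally takes repeated rounds of killing and regrowth, whereas you have one exposure at 100 times the MIC, where even first-step resistant mutants shouldn't multiply. So the plateau reflects your persisters, and the final-to-starting ratio should be about 10^-3, or 0.1%.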